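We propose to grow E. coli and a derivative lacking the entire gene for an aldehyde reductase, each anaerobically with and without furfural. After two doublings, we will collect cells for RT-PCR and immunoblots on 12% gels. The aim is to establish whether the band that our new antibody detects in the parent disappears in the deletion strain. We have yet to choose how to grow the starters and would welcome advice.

Review: The short growth period means that these samples will partly reflect the starters, since stable proteins outlast the conditions that induced them. Untreated fermenting overnights can accumulate more detoxification enzyme than treated ones. In an induction experiment, that inheritance may produce equal bands despite unequal mRNA, inviting a false claim of translational control.

It may well happen in your parent strain. To mislead, however, it needs a conclusion that rests on the treated-to-control ratio, and yours rests on presence or absence between strains. Old reductase is as good an antigen as new, and a starter lacking the gene has none to pass on.

Use ordinary overnights of each strain, harvest as proposed, and run equal loads side by side. A band present in the parent and missing from the deletion answers your question.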